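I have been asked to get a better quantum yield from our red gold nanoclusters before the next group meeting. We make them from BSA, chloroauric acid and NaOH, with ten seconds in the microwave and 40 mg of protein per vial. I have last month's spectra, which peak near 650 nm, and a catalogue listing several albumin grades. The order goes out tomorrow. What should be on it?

I should order ≥98% BSA that has not been defatted for everyday use. Purity counts most, and although the defatted grade sounds cleaner, it has lost fatty acids that make the clusters slightly brighter.

To push the yield furthest, I'll also get ≥98% defatted BSA and give it six equivalents of palmitic acid. Each vial takes 62 µL of a 15 mg/mL ethanol stock, either before synthesis or straight afterward. I expect roughly a quarter more than that grade gives alone. Suppliers may differ, so one vial will get only ethanol as my check.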